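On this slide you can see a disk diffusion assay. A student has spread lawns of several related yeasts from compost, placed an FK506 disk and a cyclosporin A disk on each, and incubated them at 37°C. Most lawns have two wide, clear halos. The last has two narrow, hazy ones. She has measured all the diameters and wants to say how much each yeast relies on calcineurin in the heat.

Reading those diameters as dependence would probably shortchange the last yeast. A halo also reflects how well a drug gets in, stays in, and finds its binding protein. Yes, one drug uses FKBP12 and the other cyclophilin A, but both routes can be inadequate in the same cell. The other lawns only tell you that the disks work.

So have her delete the catalytic subunit, twice independently in every background, and expect more damage than the halos implied. She should spot fivefold dilutions at 24°C and 37°C for 48 hours. Losing n spots against the parent means about a 5^n-fold reduction, after allowing for any defect at 24°C. This gap has been documented only narrowly, so she should check it by including drug-treated parents. A sicker untreated mutant suggests incomplete inhibition.

Now suppose that mutant still grows a little. Is she finished? No, because its edge over the other mutants may vanish in broth. She needs triplicate shaken cultures at both temperatures, followed for up to 96 hours, before ranking anything.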